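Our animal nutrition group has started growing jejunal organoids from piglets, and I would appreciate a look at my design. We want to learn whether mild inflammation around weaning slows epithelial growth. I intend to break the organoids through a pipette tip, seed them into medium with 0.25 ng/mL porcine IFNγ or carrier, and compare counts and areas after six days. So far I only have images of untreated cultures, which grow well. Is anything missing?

Your design needs a cytokine-free rest after pipetting. Mouse intestinal fragments establish less well if they meet this dose immediately, whereas a 90-minute recovery prevents the loss. The same interaction in pig tissue would look like slowed growth, and carrier controls could not separate the two.

The mouse timing may not hold for piglets, so measure it first. Divide one fragment pool among immediate, 90-minute and 24-hour starts, with IFNγ and carrier at each. On day 6, calculate the fraction established by dividing viable organoids by seeded fragments. Adopt a delay at which IFNγ no longer lowers that fraction. If every start shows loss, try a longer rest or less cytokine.

In the main experiment, apply your chosen delay to all wells and count before dosing. Renew the treatment after two days and remove it after four. Six continuous days is risky, because five can reduce stem cells in mouse cultures, though four is not guaranteed safe. Judge growth from area, then split equally and compare counts three days later to check regrowth.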